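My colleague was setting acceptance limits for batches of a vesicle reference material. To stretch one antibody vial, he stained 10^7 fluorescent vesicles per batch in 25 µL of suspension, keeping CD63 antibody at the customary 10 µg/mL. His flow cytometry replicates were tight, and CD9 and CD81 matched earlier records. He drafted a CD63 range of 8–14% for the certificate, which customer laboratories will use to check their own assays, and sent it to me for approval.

I would hold the certificate until the CD63 stain has been checked in a larger reaction. Keeping the concentration constant does not preserve labeling when volume shrinks. CD63 can read approximately four times higher in 100 µL, so customers with better staining could fail his limits. Tight replicates cannot reveal a consistent undercount, and CD9 and CD81 can be unaffected. Simply doubling the antibody is also an unreliable remedy.

He should split one batch between 25 and 100 µL reactions, spanning 2.5 × 10^6 to 10^7 vesicles and 2.5–20 µg/mL antibody, with an isotype for every dose. The comparison should use percent positive, as brightness may barely move. He should adopt a condition that gains nothing from lower input, greater volume or additional antibody, then remeasure the batches and recalculate the range. To spare the vial, he can try 2.5 × 10^6 vesicles in 25 µL, provided it agrees with the large reaction.

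Support for this effect is limited to one vesicle source, and 100 µL may itself be incomplete. The certificate should therefore state the clone, concentration, volume and input.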